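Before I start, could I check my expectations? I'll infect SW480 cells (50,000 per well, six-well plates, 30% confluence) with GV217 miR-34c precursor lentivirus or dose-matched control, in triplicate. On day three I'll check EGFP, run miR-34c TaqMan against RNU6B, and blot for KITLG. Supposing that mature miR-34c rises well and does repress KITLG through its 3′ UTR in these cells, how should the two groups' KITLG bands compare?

If mature miR-34c rises and acts on the KITLG 3′ UTR, it will reduce translation and promote decay of the message. Three days is fairly early, but it should allow the vector to express and a good part of the existing protein to turn over.

Could the extra precursor crowd Exportin-5, Dicer or Argonaute and disturb other microRNAs enough to confuse things? That mainly happens with very heavy hairpin expression, and it would weaken repression by endogenous microRNAs, tending to push their targets up. To erase your effect, it would have to relieve KITLG repression by as much as the abundant new miR-34c imposes, and nothing here suggests that. The dose-matched control also shares the general effects of transduction.

So, with EGFP showing that most cells are transduced, expect a weaker KITLG band in the miR-34c wells than in the controls, relative to your loading control. It will probably be a partial reduction, with the band still visible, as is usual for a microRNA.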